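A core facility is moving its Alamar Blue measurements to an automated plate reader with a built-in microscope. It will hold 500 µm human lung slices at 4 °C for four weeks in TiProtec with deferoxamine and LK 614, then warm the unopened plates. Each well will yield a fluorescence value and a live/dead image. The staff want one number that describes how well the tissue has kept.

The two additives are iron chelators, and they stay on the tissue for four weeks and throughout rewarming. Such exposure can depress metabolism while leaving membranes intact, so the number must reflect function.

Write the fluorescence as F = B + kNa, where B is the blank, k is an assay constant, N counts intact cells and a is their average reducing activity. Images inform us about N but miss changes in a. Subtracting B and dividing by the same donor's fresh value, measured with identical settings and punch size, cancels k:

Retained activity (%) = 100 × (stored F − B) / (fresh F − B).

This ratio follows both N and a. Measure it in triplicate after three hours at 37 °C in the storage solution. At four weeks, expect about half of fresh activity without chelators and about a tenth with them, despite similar images.

The facility should therefore omit both additives. Because the evidence is limited, it should first compare both formulations within donors at day 28 using this ratio.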